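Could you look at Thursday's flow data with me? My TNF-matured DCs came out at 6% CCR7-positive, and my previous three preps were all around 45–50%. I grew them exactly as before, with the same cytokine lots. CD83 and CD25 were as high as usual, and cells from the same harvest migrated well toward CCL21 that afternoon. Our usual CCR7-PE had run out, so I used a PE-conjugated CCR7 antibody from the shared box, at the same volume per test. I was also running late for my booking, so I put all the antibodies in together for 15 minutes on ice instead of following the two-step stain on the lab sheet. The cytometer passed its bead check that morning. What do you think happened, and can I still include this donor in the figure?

This was very probably a staining failure. Migration toward CCL21 depends on CCR7, so the cells had functional receptor that afternoon, and the normal CD83 and CD25 show that they matured.

My first suspect is the 15 minutes on ice. Many CCR7 antibodies stain much better warm, and I expect your lab sheet starts with a separate warm step for that reason. The substitute antibody is a close second. The same volume can be a very different dose, clones differ in performance, and a shared PE vial may have been frozen or left in the light. Because CCR7 is fairly dim on these cells, either change could push most positives below your gate. Overlay Thursday's histogram on its negative control, where a small shift of the whole population would support weak staining.

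If you have cells left, restain them, noting their extra time in culture. Otherwise, use the next prep to compare both antibodies under both protocols once your usual one arrives. Follow the sheet for the two-step version, typically CCR7 for 20–30 minutes at 37°C and then the other antibodies cold. Include an FMO control and some PBMCs, whose naive T cells should be clearly positive. If warming rescues the borrowed antibody, the protocol was responsible. If it stays dim, check its clone, species reactivity and expiry, then titrate or replace it.

You can keep this donor in the figure for CD83, CD25 and migration, but leave out the 6%, because it wasn't measured comparably. Give the n for each panel and add a line such as, "CCR7 was excluded for one donor because a different antibody and staining protocol were used." If you need a complete set and have frozen monocytes from this donor, repeat the prep and take all the readouts from that run.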